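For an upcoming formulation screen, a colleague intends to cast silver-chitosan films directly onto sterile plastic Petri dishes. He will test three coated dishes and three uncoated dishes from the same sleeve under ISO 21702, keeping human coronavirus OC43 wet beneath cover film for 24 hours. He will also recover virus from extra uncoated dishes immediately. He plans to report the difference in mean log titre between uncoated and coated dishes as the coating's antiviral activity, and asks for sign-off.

The thing to check in such a plan is whether the uncoated material removes much virus on its own. Stainless-steel filter does, lowering recoverable OC43 by about 4.5 log over a wet day. Against that reference, a score near zero cannot show that a coating is inactive, and plastic has to be run alongside to separate the substrate's effect from decay.

His substrate, however, is Petri-dish plastic, on which OC43 loses under 1 log in 24 hours. The uncoated dishes are already an inert reference held for the same time as the coated ones. Another set of plastic dishes would merely repeat them, and there is no reason to add a drying assay.

He should make the usual validity checks, comparing the 24-hour uncoated titre with immediate recovery and confirming that it sits well above the detection limit. He can then subtract the coated mean log₁₀ titre per cm² from the uncoated mean. A value near zero would indicate little activity under these conditions. I would sign off the plan as written.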